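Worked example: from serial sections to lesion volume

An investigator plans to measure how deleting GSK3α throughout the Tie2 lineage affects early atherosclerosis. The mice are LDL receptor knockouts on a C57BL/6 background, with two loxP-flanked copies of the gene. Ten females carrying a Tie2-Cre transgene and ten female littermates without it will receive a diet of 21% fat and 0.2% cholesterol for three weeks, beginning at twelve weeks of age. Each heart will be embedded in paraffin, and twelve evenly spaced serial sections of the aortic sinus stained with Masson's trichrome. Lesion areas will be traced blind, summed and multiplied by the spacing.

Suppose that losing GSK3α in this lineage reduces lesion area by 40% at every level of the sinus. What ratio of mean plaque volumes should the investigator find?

The obvious answer is 0.60. Volume is the sum of the section areas multiplied by their spacing, so if every area falls to 60% of its control value, the volume does too.

The short feeding period might give us pause, since the ratio would be meaningless if the controls had no measurable lesions. However, the aortic sinus is among the first sites affected, and female LDL receptor knockouts should have small foam-cell lesions there after three weeks on this diet. Paraffin processing removes their lipid, but the cells remain and can be traced with trichrome. Small lesions vary considerably between mice, which will add scatter around the ratio with ten per group. Shrinkage affects both genotypes alike and cancels, and because the reduction is the same at every level, the sections need not capture the whole plaque to preserve it.

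The simple calculation holds. The investigator should find a ratio of mean plaque volumes, Cre-positive to Cre-negative, of about 0.60.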